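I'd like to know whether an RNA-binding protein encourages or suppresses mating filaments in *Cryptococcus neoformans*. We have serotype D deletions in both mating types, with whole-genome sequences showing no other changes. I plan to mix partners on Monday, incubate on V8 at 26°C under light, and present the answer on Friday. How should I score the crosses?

The usual concern would be a stray second mutation, but your sequencing deals with that.

I'd think more about the four days between starting the response and wanting the answer. Triggered responses run at different speeds, and a late look can catch the fastest when it is already spent. Immunologists meet this in monkey blood cells, where a brief interferon burst seems absent if they begin trapping the protein too late. Your burst would be early filamentation, and Friday's colony edge could lead you to call a repressor an activator.

A cross missing a repressor can filament by about 8 hours, yet later have a thinner spot fringe than wild type, possibly because its response finishes sooner. Experience differs between labs, so run ordinary spots alongside to check yours. For the main readout, mix partners equally, match counts, and dilute until cells are separated but wild type still filaments. Tilt the suspension across V8-coated slides and keep them moist. Look at 8–9, 18 and 44 hours, counting filaments per microcolony in the interior. Earlier and more indicates repression, while later and fewer supports promotion.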